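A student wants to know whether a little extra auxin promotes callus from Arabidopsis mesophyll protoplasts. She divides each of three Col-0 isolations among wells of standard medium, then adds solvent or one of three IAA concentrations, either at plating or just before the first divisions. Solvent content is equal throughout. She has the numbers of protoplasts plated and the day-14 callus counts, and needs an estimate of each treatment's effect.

A control well's count reflects everything acting on its cells before any treatment is added. If N protoplasts form callus with baseline probability p, the expected count is Np. Let L be the fold effect of any unintended supply from an introduced construct, and let T be the total fold effect under treatment. Control efficiency is then pL, treated efficiency is pT, and their ratio is T/L.

In a line carrying an inducible auxin biosynthesis gene, expression without inducer can push L above one. The ratio then understates the benefit, and recovering T requires wild type treated identically at each dose, including zero.

Here the cells are Col-0 and the extra auxin comes from a pipette. There is no construct to leak, so L equals one. Native auxin and medium hormones are already part of p. The ordinary treated-to-solvent ratio therefore estimates T.

She should divide each count by the number plated and compare each concentration with its same-day solvent control, using isolation as a block and correcting for the six comparisons.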